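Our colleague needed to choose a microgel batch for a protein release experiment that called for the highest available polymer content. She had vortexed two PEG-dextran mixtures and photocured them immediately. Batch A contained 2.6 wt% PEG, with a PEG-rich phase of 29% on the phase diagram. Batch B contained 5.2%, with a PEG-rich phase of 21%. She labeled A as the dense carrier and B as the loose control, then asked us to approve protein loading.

The labels are probably backward, which would reverse her interpretation of the release curves. Her ranking uses equilibrium endpoints, but freshly vortexed phases appear to remain partly blended when they gel. Pellet content then increases approximately linearly with overall PEG. Batch B should contain more polymer, though less than twice as much.

Before loading, she should wash, swell and pack both batches identically, run thermogravimetry, and divide each 350–425 °C loss by the wet sample mass. Adding a 3.9% batch would let her fit a line with an intercept and select other levels. She should also confirm that neither tube stood around before illumination, because a long hold increases polymer content.

Only a few formulations underpin this expectation. Making the 3.9% batch on two tie-lines would test it, since similar pellets would support ranking by overall PEG.

She should then compare release against measured pellet content, remembering that water between particles makes it lower than the concentration inside them. Finally, her recipes differ in phase volume ratio, which also affects stiffness, so she should vary dextran at fixed PEG before attributing release differences to polymer content alone.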